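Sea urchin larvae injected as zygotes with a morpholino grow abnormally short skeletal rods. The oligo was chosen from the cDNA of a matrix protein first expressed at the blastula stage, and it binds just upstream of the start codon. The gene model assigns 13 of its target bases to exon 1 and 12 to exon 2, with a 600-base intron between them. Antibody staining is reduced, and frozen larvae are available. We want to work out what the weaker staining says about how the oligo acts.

Staining is the end result of transcription, splicing and translation. If protein turnover is unchanged, then roughly:

Relative protein = relative amount of correct mRNA × relative translation per message.

Attributing the loss to translation assumes that the first factor equals one. Staining gives only the product of the two, and an intronless reporter bypasses splicing, so neither tests that assumption.

Could the first factor fall? Mapping onto the genome shows that the precursor offers matches of 13 and 12 bases, each beside a splice site. Pairing of about this length can cause intron retention, presumably by obstructing the splicing machinery. Support for this is limited, and does not tell us how often it happens or which half acts. Moving the target wholly into an internal exon would not remove the doubt, since that can cause skipping even over a start codon.

It follows that we must measure the RNA by RT-PCR, at the dose that shortens the rods. If primers in exons 1 and 2 normally give S bases, retention gives S + 600. Add an intronic primer if that amplifies poorly. If primers in exons 1 and 3 normally give T bases, skipping gives T minus the length of exon 2. Partial interference produces normal and abnormal bands together.

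Genomic DNA and unprocessed precursor also give S + 600. The band must therefore withstand DNase, depend on reverse transcription, and be stronger than in control-injected siblings. Sequence it to establish its identity and any premature stops.

Because abnormal transcripts may be degraded, estimate the first factor from the correct product:

Relative correct mRNA = (correct product/reference in treated larvae) ÷ (correct product/reference in controls).

A value well below one, together with verified retention, means that disrupted splicing contributes. Finally, test the link to the skeleton with a non-overlapping morpholino, and inspect the splicing of close paralogues.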